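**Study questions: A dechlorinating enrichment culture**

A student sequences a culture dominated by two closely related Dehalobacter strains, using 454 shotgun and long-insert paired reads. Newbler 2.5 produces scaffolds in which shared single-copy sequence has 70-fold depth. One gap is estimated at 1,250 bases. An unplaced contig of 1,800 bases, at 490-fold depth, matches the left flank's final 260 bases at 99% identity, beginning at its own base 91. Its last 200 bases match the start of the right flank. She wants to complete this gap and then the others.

**1. Do the 90 unmatched bases disqualify this contig?**

No. Dividing 490 by 70 suggests seven collapsed copies. A contig assembled from several loci often ends in sequence belonging to only one, so an end-to-end rule would reject it at the others. No allowable tip length has been established. She should inspect the alignment and search for those 90 bases beside other gaps, where a match would support this reading.

**2. How should she construct this fill and the rest?**

She queries all contigs with the 1,000 bases bordering each side of a gap, using BLASTN on both strands. Her provisional thresholds are identity above 95% and an E-value below 1e-10, applied only to the aligned portion. She accepts correctly oriented hits reaching into the gap despite unmatched repeat tips, and extends from them until the sides connect. A repeat may serve several gaps.

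Crucially, she aligns the path and deletes the conflicting tip before making the consensus, keeping the unique flank and one copy of each overlap. Here she adds 1,800 − 90 − 260 − 200 = 1,250 bases. Concatenation would duplicate 460 bases and introduce 90 from another locus.

**3. What must she check before calling the gaps closed?**

Wherever flanks also join directly, she tests the insertion first, because duplicated target sites can create a false join that mapping overlooks.

She compares each fill with its estimate. This one agrees. For a fill one repeat too short, she maps pairs to two copies separated by 50 Ns, where correct spacing reveals a tandem somewhere in the sample. For an overlong fill, she seeks clipped reads showing an empty site in one strain. Similar alternatives with partial depth stay separate, unassigned to strains without further data.

Lastly, she remaps pairs, reexamines joins covered by fewer than about five reads, and corrects repeat interiors using long-insert pairs with one uniquely placed mate. Unsequenced regions, ribosomal operons and long arrays of short repeats will still need bench work.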